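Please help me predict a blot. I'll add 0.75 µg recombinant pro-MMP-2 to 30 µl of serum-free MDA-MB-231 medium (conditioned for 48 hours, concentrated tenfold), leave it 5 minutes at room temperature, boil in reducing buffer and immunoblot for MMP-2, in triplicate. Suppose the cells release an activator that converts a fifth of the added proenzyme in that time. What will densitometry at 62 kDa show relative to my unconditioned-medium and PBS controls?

Converting a fifth of 0.75 µg gives about 150 ng of active MMP-2 per reaction, which is easy to detect by immunoblot, and leaves about 600 ng at 72 kDa.

Could the cells' own MMP-2 account for that lower band? Your 30 µl of concentrate represents 300 µl of original medium, so matching 150 ng would require about 500 ng/ml of already active enzyme. MDA-MB-231 cells secrete little MMP-2. Even a generous rough allowance of 10 to 50 ng/ml contributes only 3 to 15 ng, and most of that would be proenzyme running at 72 kDa. It is far too little to mimic the conversion you describe.

Expect a distinct 62 kDa band in all three conditioned-medium replicates, carrying roughly 20% of the lane's MMP-2 signal at an unsaturated exposure, with a corresponding modest fall at 72 kDa. The unconditioned-medium and PBS lanes should look alike, showing only whatever trace of active enzyme came with the stock. Densitometry at 62 kDa will be clearly higher with conditioned medium than with either control.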